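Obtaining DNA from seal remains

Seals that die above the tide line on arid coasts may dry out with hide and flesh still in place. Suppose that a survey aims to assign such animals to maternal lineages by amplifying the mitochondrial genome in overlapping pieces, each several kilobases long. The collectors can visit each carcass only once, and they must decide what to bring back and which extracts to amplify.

A long PCR needs template molecules that span the whole target, and a concentrated extract may contain almost none. In mummified dolphins, skin provides more and purer DNA, yet frozen muscle provides less fragmented DNA. Muscle may be sheltered from the weather, although the extra processing that skin needs could also break DNA, and long fragments in muscle could be microbial.

This pattern is known from common dolphins in western Portugal, extracted with one column kit, and laboratories differ in their results. For seals, it is a reason to compare tissues as follows.

1. Cut generous pieces of back muscle, including deep layers, and take skin as well. Spare tissue matters because muscle may yield very little DNA.
2. Bag the muscle and freeze it at −20 °C. Place the skin in 96% ethanol. Where there is no freezer, use 96% ethanol for both.
3. For a few carcasses, divide each tissue between freezing and ethanol. Extract all four combinations with matched digestion times, so that digestion time cannot explain a difference.
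4. Run these extracts on an agarose gel and attempt a seal-specific PCR as long as the survey's targets. The gel shows fragment sizes, while the PCR shows whether long seal DNA is present.
5. Extract the remaining animals from frozen muscle, unless another combination amplified better.
6. Measure both concentration and fragment length in every extract. Below about 20 ng/µL, absorbance ratios are unreliable and cannot alone justify rejection.
7. Try more starting tissue to remedy a low yield, and try deeper muscle to remedy short fragments.

The most important choice is the basis on which extracts are ranked. Give priority to those with the longest amplifiable seal DNA, even when others are more concentrated.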